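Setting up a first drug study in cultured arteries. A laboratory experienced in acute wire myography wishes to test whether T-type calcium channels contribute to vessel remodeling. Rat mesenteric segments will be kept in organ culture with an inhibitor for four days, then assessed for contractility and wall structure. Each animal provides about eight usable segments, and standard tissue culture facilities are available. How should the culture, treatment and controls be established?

Begin with a pilot confirming that untreated arteries retain function for four days. Dissect 2 mm segments aseptically and culture in serum-free DMEM/F12 with antibiotics and insulin-transferrin-selenium at 37°C and 5% CO2, changing medium daily. Serum alters contractility and binds many inhibitors.

Unloaded vessels change phenotype, so culture segments on wires and supply a defined remodeling stimulus, such as 100 nM angiotensin II. Pressurized culture is better if the question concerns pressure or flow.

TTA-A2 at around 1 µM is a reasonable starting point, whereas mibefradil also inhibits L-type channels. Some blockers lose potency even in serum-free medium. To check yours, ask a patch-clamp colleague to compare T-type block by drug in saline, in medium after 15 minutes at 37°C, and after a day with vessels, each against vehicle. Raise the dose only if block falls short, and check acutely that the final dose spares high-potassium contraction. Without verified block, unchanged remodeling is inconclusive.

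Allocate two segments as fresh controls, four to vehicle and inhibitor with and without stimulus, and two to stimulus plus either a second blocker, such as Z944, or nifedipine for comparison. Randomize segments, match DMSO at 0.1% or less, and plan on six to eight rats, treating the animal as the replicate.

On day four, wash for an hour, using a briefly treated fresh segment to check for residual drug effects. Record passive length-tension curves and responses to potassium, phenylephrine and acetylcholine. Fix relaxed vessels at standardized stretch, then measure lumen size and medial area blind.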